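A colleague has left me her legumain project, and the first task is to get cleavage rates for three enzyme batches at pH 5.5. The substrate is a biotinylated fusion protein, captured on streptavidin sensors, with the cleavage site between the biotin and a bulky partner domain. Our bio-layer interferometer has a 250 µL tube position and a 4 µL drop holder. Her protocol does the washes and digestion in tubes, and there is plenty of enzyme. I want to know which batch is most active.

Is there any reason to move this into drops? There would be if a His tag were holding the substrate on Ni-NTA. Around pH 5.5 that attachment weakens, intact protein leaches into a tube, and the loss looks like digestion. The remedy there is a tube wash followed by a final wash and reaction in 4 µL drops, where the baseline levels out.

But my substrate is held by biotin and streptavidin, which stay tightly bound at this pH. There is no nickel-histidine attachment for the acid to loosen. Tubes are fine, and they spare me evaporation and a change of vessel, so I'll follow her protocol.

I'll load each sensor to the same level, wash in reaction buffer, and move it to a tube of enzyme diluted in that buffer. I'll take −Δsignal/Δtime over the early linear stretch and subtract the buffer blank. As routine controls, I'll include inhibited enzyme and check that legumain leaves an unloaded sensor's signal alone. Then I'll rank the batches at one concentration within the range where rate is proportional to enzyme.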